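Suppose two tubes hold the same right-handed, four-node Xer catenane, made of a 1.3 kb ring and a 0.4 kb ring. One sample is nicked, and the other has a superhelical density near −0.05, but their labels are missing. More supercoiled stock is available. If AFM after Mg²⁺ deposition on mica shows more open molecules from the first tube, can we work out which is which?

Start with what a closed ring conserves, its linking number:

Lk = Tw + Wr.

For the larger ring, ΔLk ≈ −0.05 × 1300/10.5 ≈ −6. This fixes the sum of the changes in twist and writhe, but neither one separately. Self-crossings reflect writhe, so an adsorbed ring can lose crossings while keeping its whole linking deficit. Even unlinked plasmids can lack most expected crossings after Mg²⁺ deposition. Openness therefore does not imply ΔLk = 0.

Next, nicking releases torsional strain but leaves the rings linked, with at least four crossings between them. Clustered crossings therefore do not imply supercoiling.

The equation cannot tell us which form looks more open. In practice, it can be the supercoiled form of this catenane. Linking might induce a positive loop that folds the nicked ring and is opposed by negative supercoiling, but that is unproven.

The relationship must therefore be measured. Nick half the stock, mock-treat half, clean them identically and verify both by gel. Blindly score about 100 molecules each across three matched depositions, keeping untraceable ones. Unless the supercoiled reference is clearly more compact, label the tubes from a gel.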